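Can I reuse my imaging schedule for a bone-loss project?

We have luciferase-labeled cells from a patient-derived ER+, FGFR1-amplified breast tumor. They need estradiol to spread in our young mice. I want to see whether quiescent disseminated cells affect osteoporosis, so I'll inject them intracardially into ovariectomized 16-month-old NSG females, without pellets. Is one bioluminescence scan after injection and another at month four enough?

First run a small pilot in ovariectomized mice of that age, imaging head and body weekly, with humane endpoints for widespread disease. Your cells may not stay quiet. Estrogen dependence varies with the host, and cells that need pellets in young mice can form growing metastases throughout an old one, brain included. Removing the ovaries does not reliably prevent this. Two scans could leave months of progression unseen. Evidence comes mostly from one established line, so yours could differ. Look for rising signal and examine bones and organs before calling anything quiescent.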